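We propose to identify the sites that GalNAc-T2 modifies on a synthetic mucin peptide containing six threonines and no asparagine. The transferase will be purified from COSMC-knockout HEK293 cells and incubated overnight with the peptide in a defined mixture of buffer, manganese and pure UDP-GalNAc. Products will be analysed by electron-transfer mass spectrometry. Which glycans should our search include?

**Review.** Readers may first worry about N-glycans confusing the assignments, but this peptide has nowhere to carry one. I paused instead over the use of cells in which a pathway is disabled indirectly, since partial function often survives such changes. An antigen-presenting protein mutated to escape recognition can still trigger T cells, probably because they need so little stimulus.

Similarly, proteins made in COSMC knockouts can carry minor core 1 that peanut agglutinin misses, perhaps because some synthase folds without its chaperone. Labs disagree, so anyone mapping those proteins should check for it.

Making core 1 requires UDP-galactose, though. Your peptide never enters a cell, and its only sugar donor is UDP-GalNAc, so even co-purifying synthase would have no galactose to transfer. Use the ordinary Tn search, with variable HexNAc (+203.0794 Da) on serine and threonine and every site allowed to be occupied.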